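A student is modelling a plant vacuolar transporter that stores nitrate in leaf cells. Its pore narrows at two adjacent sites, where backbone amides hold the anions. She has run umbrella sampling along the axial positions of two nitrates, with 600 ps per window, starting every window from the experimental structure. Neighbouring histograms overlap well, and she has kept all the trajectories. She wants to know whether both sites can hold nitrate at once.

**Question 1. What should she inspect before trusting the map, and why?**

She should plot side-chain torsions, window by window, for every residue lining the sites, including those contributing only backbone atoms. She should flag any that flip rarely or change with occupancy. A side chain pointing away from the pore can still shift its own ion-binding amide. If it seldom flips, short windows contain arbitrary rotamer mixtures, which can distort the map by several kcal/mol and erase a stable state. Positional overlap cannot reveal this, and the experimental structure is no protection, because the preferred rotamer can change as ions bind. Torsions that flip many times per window need no restraint.

**Question 2. What should she compute if a torsion is flagged?**

Above all, she needs one ion map per rotamer. Every window of a map gets the same dihedral restraint, just stiff enough to prevent flips. She can bias each nitrate separately at 0.5 Å spacing and 20 kcal/mol/Å², then run WHAM on each set alone.

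Next she needs the torsion's free-energy profile with the sites empty, each singly filled, and both filled. Windows every 10° at 20 kcal/mol/rad² are a reasonable start, stiffened if barriers go unsampled. Runs started from each rotamer must agree before she calls them converged.

**Question 3. How should she interpret the results?**

Each map is conditional on its rotamer and has its own zero. For an equilibrium map, she can bias the torsion as a third coordinate or use

W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT},

where pₛ is rotamer s's population at reference ion positions z₀, and Wₛ is its map with the restraint's within-basin bias removed. Both routes are standard but little tested for this problem. She should finally confirm that any occupancy stabilized by a rotamer also favours that rotamer.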